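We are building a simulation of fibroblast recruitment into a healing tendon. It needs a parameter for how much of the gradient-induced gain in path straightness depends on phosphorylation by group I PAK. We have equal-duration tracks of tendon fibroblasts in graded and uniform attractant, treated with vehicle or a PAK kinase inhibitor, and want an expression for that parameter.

Define persistence as net displacement divided by path length, and let R be mean persistence with the gradient minus that without it. The tempting estimate is D = R(vehicle) − R(PAK inhibitor).

However, the drug can do two things. It removes catalysis, costing C. It also leaves inactive PAK, which in fibroblasts apparently scaffolds excess PI3K signalling, costing S. If these roughly add, D = C + S. Another kinase inhibitor or a kinase-dead mutant carries both terms and cannot separate them.

Suppressing PI3K should remove S, which gives:

C ≈ R(PI3K inhibitor) − R(both inhibitors).

Collect those extra arms alongside the original two, starting with 10 µM LY294002 an hour before tracking. Evidence for S differs among labs, so first look for raised phospho-AKT/total AKT, cortactin rings or altered spreading in your cells. Verify that co-treatment suppresses any excess and that PAK remains inhibited.

The expression fails if PI3K inhibition alone eliminates R. Otherwise, use C provisionally, since additivity and the scaffold mechanism are assumptions. Fit speed and alignment separately.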